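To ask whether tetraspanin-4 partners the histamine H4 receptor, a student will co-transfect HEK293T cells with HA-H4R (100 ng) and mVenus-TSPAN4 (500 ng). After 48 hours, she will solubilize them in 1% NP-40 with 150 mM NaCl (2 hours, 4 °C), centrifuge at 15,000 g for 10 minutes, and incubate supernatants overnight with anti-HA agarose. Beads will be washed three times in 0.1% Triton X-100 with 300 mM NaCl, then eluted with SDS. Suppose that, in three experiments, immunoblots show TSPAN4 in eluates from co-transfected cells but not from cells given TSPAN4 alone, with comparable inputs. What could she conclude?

The TSPAN4-only sample meets the same beads, antibody and washes, with comparable input, so sticking of TSPAN4 or mVenus to the resin should affect both samples equally. Its absence from the control eluate shows that recovery depends on the receptor. What the comparison does not cancel is that only the test beads carry a hydrophobic membrane protein.

The two proteins could therefore have aggregated after solubilization. To explain the result, this would have to happen reproducibly in cold, dilute lysate with a large excess of detergent, and yield material that escaped centrifugation and survived three washes in 300 mM salt. Receptors can aggregate, but these conditions tend to keep separate proteins in separate micelles, making this the less likely explanation. Mixing separately transfected cells before lysis would check it directly.

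Alternatively, both proteins might sit in incompletely dissolved membrane patches, which a 15,000 g spin would not fully remove. This is a serious concern for tetraspanins in mild detergents such as CHAPS or Brij. However, two hours in 1% NP-40 followed by Triton washes disrupts most of their loose network associations, so membrane carryover is unlikely to dominate.

She can reasonably conclude that TSPAN4 co-immunoprecipitates with H4R in a receptor-dependent manner, supporting a detergent-stable complex in co-transfected HEK293T cells. That makes TSPAN4 a credible partner. The experiment leaves open whether the contact is direct, whether it occurs at the cell surface, and whether it forms at native expression levels.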